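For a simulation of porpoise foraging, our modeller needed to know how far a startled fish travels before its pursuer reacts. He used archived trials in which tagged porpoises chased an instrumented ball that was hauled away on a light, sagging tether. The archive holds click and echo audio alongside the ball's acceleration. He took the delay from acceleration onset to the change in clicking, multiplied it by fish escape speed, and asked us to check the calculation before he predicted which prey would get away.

Reading the start from the ball's sensor is what nearly anyone would do, but it gives the simulated fish too generous a head start. A sagging tether first draws taut and rotates the ball, producing acceleration with almost no change in the echo. That stage can last about 100 ms, as long as the porpoise's own delay. For a fish swimming at 2 m/s, it would add 20 cm, making catchable prey seem out of reach.

We recommend rebuilding the delay from the audio. He should display each click's echo envelope as a column on a plot of range against time, retain trials where the ball's trace forms a crisp V, and put zero at its vertex. He can then remeasure the clicking response and multiply by escape speed again. The acceleration records should serve to quantify pull strength, showing which escapes the trials represent.

The vertex occurs when ball and porpoise speeds match, a little after the ball starts travelling, so it may understate the head start. If corners are rounded or responses come at or before zero, he should also run the model with delays measured from the trace's first change in slope.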